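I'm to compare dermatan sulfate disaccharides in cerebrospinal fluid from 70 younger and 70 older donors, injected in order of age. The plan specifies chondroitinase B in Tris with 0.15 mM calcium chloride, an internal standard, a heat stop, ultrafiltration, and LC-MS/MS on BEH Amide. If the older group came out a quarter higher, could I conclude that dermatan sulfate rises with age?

Following each ingredient forward, I see that the work-up removes the enzyme but leaves its small helpers behind. Whatever stays in solution gets delivered to the same equipment over and over. If it does any cumulative harm, the last sample is effectively measured on a different instrument from the first.

In my case calcium, from both buffer and specimen, goes straight through the membrane. One laboratory describes rapid loss of BEH Amide separation with such preparations, probably owing to calcium, though I have no figure for the rate. My older donors would meet the column at its worst, when unresolved isomers could swell their peaks. I couldn't tell ageing donors from an ageing column.

So I'll randomize the order, and protect the column with EDTA at 2.5 mM, added after digestion and before the 95 °C step. Having a heat stop doesn't make it redundant. I'll total the calcium and magnesium, counting the specimen's share, to confirm that EDTA is in excess. For filtration I'll order 30 kDa regenerated cellulose, because polyethersulfone and polypropylene plates can contribute PEG-like peaks. Calibrators and blanks will get identical treatment, and I'll accept an age difference only if a recurring pooled control keeps its isomers resolved.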